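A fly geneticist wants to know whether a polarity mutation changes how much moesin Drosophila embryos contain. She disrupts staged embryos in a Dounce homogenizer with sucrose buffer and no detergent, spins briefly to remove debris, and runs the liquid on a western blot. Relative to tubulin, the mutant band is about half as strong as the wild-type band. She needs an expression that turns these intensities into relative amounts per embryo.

A hasty calculation would report that half the moesin is gone, although the embryos might have lost none. To see why, follow the protein from embryo to lane.

Let T be the total amount. Without detergent, some moesin remains bound to membranes and cytoskeleton, and even a slow spin can bring down a large share, p. The pellet then holds P = pT, while the lane receives S = (1 − p)T. Dividing mutant by control gives:

supernatant ratio = total ratio × (1 − p_mutant)/(1 − p_control).

This also holds after normalization, provided tubulin partitions alike in both genotypes. The last factor disappears only when the two shares are equal or negligible. Suppose, for the arithmetic, that p were one fifth in controls and three fifths in mutants. Identical totals would give a ratio of 0.4/0.8, or one half. Replicates would reproduce that factor, and tubulin would not cancel it.

One band ratio cannot determine both abundance and partitioning, so each needs its own measurement.

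1. Obtain the total ratio by disrupting equal numbers of embryos in SDS sample buffer, boiling them, and loading without clearing. This answers her question directly.
2. Homogenize matched embryos without detergent and to a comparable degree, because unbroken tissue also sediments. Save some input, spin the rest immediately as usual, and record the g-force.
3. Resuspend each pellet to the volume of its supernatant. Boil both in sample buffer and load equal volumes, since equal protein masses would distort the proportions.
4. Confirm that P + S approximates the equivalent input, calculate p = P/(P + S), and check the results against the equation.

A lower total with unchanged p means reduced abundance. A higher p with an undiminished total means redistribution, which she should follow up by imaging against a membrane marker. Both can happen together. No standard value of p can be assumed, so she must measure it in independent preparations.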